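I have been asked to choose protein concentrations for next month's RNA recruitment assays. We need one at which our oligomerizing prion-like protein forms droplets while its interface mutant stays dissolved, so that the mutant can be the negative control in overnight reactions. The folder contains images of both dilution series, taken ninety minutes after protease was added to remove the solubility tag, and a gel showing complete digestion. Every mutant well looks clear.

My control has to stay dissolved all night, and these pictures cover ninety minutes. Weakly interacting prion-like proteins can remain clear for 10–12 hours after cleavage and then condense, probably because nucleation is slow. The mutant's threshold could lie among those clear wells, so I have no lower bound from which to choose a concentration.

I will reimage the wells if they stayed sealed. Otherwise, I will repeat both series, taking the tagged mutant to at least 300 µM if possible, sealing straight after adding protease, and confirming cleavage separately. Both proteins will sit at the assay temperature and be scored together after at least 12 hours.

That may not be equilibrium, so I will look again at 24 hours and keep waiting if droplets are reaching lower concentrations. I will count only round droplets, excluding fibrils and aggregates. The highest clear well and lowest droplet-containing well will bracket each apparent threshold. Then I can choose a concentration between the two thresholds and check it with RNA present for the full assay duration.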